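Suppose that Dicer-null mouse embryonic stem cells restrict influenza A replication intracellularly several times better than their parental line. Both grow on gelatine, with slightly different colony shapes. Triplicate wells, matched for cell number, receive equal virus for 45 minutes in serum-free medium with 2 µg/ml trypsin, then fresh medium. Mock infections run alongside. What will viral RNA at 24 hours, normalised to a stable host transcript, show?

Viral RNA at 24 hours depends on how much virus enters and how well it is copied afterwards. Cell numbers, inoculum and adsorption time are matched, and both lines receive the same trypsin, which cleaves haemagglutinin to make the virus competent for entry.

The different colony shapes raise the question of whether the effective doses are really equal. To hide a severalfold restriction, the knockout would have to take up several times more virus, and to rival that restriction it would have to take up several times less. Influenza attaches to sialic acids that are abundant across the cell surface, and both lines grow on the same substrate, exposed to the same inoculum. A slight change in colony shape might alter the accessible surface modestly, but gives no reason to expect a difference on that scale.

Once inside, the virus is transcribed and replicated over many hours, so by 24 hours newly made RNA should far outweigh the residual inoculum. The signal will therefore mainly reflect intracellular amplification, which is where the lines differ. Normalising to the stable host transcript corrects for differences in cell growth and RNA recovery.

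The Dicer-null wells will show severalfold less normalised influenza RNA than the parental wells, while the mock infections of both lines will remain at background.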